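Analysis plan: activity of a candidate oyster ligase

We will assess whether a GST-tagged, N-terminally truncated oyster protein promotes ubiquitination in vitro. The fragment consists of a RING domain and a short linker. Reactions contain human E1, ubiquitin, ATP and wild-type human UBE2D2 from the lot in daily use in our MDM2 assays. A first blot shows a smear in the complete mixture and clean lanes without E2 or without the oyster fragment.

Standard omission controls suit this question. They become insufficient when an E2-dependent smear is offered as proof that an untested E2 carries ubiquitin, particularly with a truncated HECT ligase, which has its own catalytic cysteine. Such a claim needs a dead E2 and a charging assay. Here the E2 is an established, working enzyme, and the candidate is a RING domain, which relies on the E2's chemistry. We will therefore use the ordinary design.

Each experiment will contain the complete mixture and reactions lacking E1, E2, candidate or ATP. GST alone will control for the tag, and MDM2 will serve as the positive control. Samples taken at 0, 15 and 60 minutes will be boiled in reducing buffer and probed for ubiquitin and GST. We will repeat the experiment with an independent preparation of the fragment.

We will report ligase activity if conjugates accumulate over time in the complete mixture and clearly exceed the omission and GST controls. The conclusion will apply to this fragment in vitro.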